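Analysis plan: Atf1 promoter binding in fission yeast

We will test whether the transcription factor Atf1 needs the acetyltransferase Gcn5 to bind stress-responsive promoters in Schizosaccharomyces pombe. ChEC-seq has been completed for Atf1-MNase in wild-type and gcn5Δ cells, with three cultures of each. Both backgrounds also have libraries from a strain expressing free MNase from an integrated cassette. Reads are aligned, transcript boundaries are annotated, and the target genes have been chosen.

The control cassette has its own promoter, which may respond to losing Gcn5. Altered enzyme levels or accessibility can change control cleavage even after depth scaling, so dividing by it could create false binding differences.

We will compare protein levels by western blot and overlay the scaled control tracks. If either differs, we will calculate log2(U/T) within each library, where U covers 500 bp upstream of the transcription start and T covers 500 bp centered on the transcription end. Gene ends must be unbound and comparably accessible. We will compare target-set scores between genotypes, scoring free MNase separately as a negative control that should stay low and steady.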